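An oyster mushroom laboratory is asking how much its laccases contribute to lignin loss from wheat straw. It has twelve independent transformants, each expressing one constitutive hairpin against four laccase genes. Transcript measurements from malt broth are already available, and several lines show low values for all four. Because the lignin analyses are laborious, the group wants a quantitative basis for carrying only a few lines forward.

Measure each laccase transcript in mycelium growing on straw before discarding any line. The reason follows from what sets a transcript's level.

In a simple model, a gene is transcribed at rate s and its RNA decays with rate constant d, giving a wild-type level of s/d. The hairpin adds a decay constant k. Transcription in the transformant may also shift to s′, for example through cross-regulation among family members. Expression relative to wild type is then

R = (s′/s) × d/(d + k).

Both factors can vary with the gene and its surroundings, and a constitutive promoter fixes neither. Whenever the rise in transcription outweighs the extra decay, R exceeds one. A low R in broth, even with straw extract added, therefore cannot guarantee a low R on straw.

Because s changes over time, first follow wild type on straw and choose early and established stages covering each gene's induction. Harvest candidates, wild type and an empty-vector control at those stages, in at least biological triplicate. Because each gene has its own R, assay all targets and untargeted paralogs individually, with primers outside the hairpin fragments.

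When PCR nearly doubles the product each cycle, starting template is proportional to 2^(−Cq). Subtracting the mean Cq of stable, fungus-specific references cancels the amount of fungal RNA, giving ΔCq. Subtracting wild-type ΔCq from straw at the same age gives ΔΔCq, so R = 2^(−ΔΔCq).

Rank lines on the separate R values, taking transcript abundance into account. If a gene escapes everywhere, redesign the hairpin or exclude that gene from your conclusion. During the lignin experiment, measure R again, assay total laccase activity where possible, and require agreement among independent lines.

Cross-regulation is only a plausible mechanism, and the evidence comes from a few fungal pathogens. Setting broth values beside straw values tests whether silencing shifts in this mushroom.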